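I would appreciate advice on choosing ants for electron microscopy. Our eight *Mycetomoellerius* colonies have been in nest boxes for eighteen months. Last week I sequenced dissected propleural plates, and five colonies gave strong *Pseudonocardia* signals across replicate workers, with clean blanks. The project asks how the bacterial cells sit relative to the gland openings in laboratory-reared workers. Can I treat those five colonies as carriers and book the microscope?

Yes, book it. Time in nest boxes becomes a problem when a detection is used to claim that a species carries the bacterium in the wild, since captive ants can gain new cuticular residents. Your question concerns the anatomy of laboratory-reared workers, so these colonies are exactly the population you need. Sequencing dissected plates has also placed the bacterium on the right tissue.

1. Take workers from all five positive colonies soon, while the sequencing still reflects their condition.
2. Include newly emerged workers and foragers, because bacterial cover varies with age.
3. Prepare workers of matching ages from the other three colonies for comparison.
4. Image some plates with the growth intact and others cleared or sectioned to expose the openings.
5. Reserve nestmates from the same day for sequencing. Filament shape will not identify the genus, so use a specific probe if you need to name individual cells.

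State the rearing history in your methods, and describe the five as laboratory colonies carrying cuticular *Pseudonocardia*. This aim requires no new fieldwork.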